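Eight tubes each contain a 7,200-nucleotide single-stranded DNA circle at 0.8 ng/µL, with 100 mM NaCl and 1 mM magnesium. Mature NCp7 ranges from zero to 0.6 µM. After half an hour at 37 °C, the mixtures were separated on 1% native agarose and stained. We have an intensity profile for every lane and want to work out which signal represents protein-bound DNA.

Mobility scales roughly as charge divided by drag. NCp7 lowers the net charge, but it also bridges segments of the loose circle, reducing drag in the gel even more. Bound circles therefore overtake free ones, and retardation scoring misses them.

Here, 0.8 × 3 gives 2.4 µM nucleotides. Dividing by 8–10 nucleotides per protein predicts the greatest compaction at 0.24–0.30 µM NCp7. Score the leading band as bound. Additional protein promotes fusion between particles, so score smears and well signal separately as aggregates. Diluting both partners together should favour the leading band.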